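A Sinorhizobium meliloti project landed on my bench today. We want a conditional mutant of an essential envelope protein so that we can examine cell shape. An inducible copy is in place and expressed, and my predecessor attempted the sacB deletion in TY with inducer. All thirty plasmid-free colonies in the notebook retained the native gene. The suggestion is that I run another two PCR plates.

Thirty independent misses put the deletion frequency below roughly 10%, so I will change the construction medium before doing more PCR. Caulobacter OpgH depletion strains can be unrecoverable in dilute PYE yet obtainable in minimal medium, although they later grow well in either with inducer. TY also has low osmolarity, and my target is in the envelope too.

That is only an analogy, so I will test it. I will rebuild in TY and a defined Sinorhizobium medium side by side, keep inducer present from mating through patching, and genotype about 24 colonies from each.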